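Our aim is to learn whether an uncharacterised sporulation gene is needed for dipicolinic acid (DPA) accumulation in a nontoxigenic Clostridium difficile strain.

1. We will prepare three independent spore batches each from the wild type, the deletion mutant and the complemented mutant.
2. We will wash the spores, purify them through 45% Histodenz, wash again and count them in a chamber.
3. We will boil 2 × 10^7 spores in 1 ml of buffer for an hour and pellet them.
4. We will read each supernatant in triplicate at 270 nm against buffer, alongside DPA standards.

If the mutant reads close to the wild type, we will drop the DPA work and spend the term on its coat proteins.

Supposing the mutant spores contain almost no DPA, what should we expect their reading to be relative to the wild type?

The reading at 270 nm will include everything soluble that absorbs there, so I first need to know how much DPA could contribute. Allowing a few tenths of a femtomole per spore, 2 × 10^7 spores in 1 ml give roughly 5 to 10 micromolar DPA. I estimate an absorbance of only 0.02 to 0.05 in a 1 cm path, which leaves little room for background.

An hour of boiling can also release nucleotides, RNA fragments and protein, all of which absorb at that wavelength. I cannot assume that this background is equal across strains. Spores without DPA have wetter, less heat-resistant cores and may leak more, and a coat defect could add to that. Extra leakage could thus replace some of the missing DPA signal.

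Then there is Histodenz, an iodinated aromatic compound that also absorbs in this region. Washing should remove most of it, but the starting solution is about half molar, so tiny carryover matters. DPA-poor spores are less dense and may pellet poorly through it. If mutant recovery is low, reaching the same count takes more of the preparation, potentially bringing more residue and debris with it.

Chamber counting reasonably rules out a large difference in spore number and does not depend on germination. But triplicates only improve precision, and neither the buffer blank nor pure standards contain the spore background. Complementation would restore DPA and normal leakage together, so all three strains could read alike.

I would therefore expect the mutant to read well above zero, plausibly a large fraction of the wild type and possibly equal or higher. I cannot give a reliable ratio, but I am confident that a similar reading would not justify dropping the DPA work.

I would replace step 4 with terbium fluorescence on the same supernatants, which is far more selective and sensitive for DPA. I would spike a portion of each extract with DPA to check for suppression, particularly by phosphate. I would also check where the mutant spores settle in the Histodenz before discarding anything, since keeping only the pellet could select the minority that contain DPA.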